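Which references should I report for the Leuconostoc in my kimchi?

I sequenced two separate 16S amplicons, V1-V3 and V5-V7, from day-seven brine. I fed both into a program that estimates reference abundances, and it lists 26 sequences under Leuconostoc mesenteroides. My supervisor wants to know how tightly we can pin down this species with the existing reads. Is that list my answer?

The usual approach is to accept the combined output because two regions should eliminate more candidates than one, but the program does not intersect lists. It fits read counts, assuming equal contributions across the regions a reference amplifies. Uneven PCR and miscalled bases can make extra references improve that fit. Although the average species benefits, many are resolved better by one region.

Rerun the entire brine community on V1-V3 only and on V5-V7 only, leaving the settings unchanged. Score all three outputs this way:

1. Collect all L. mesenteroides groups, however small.
2. Share each group's frequency evenly among its indistinguishable members.
3. Divide by the species total to get p.
4. Compute exp(−Σ p ln p), the effective candidate count.

Show your supervisor all three scores, with the lowest-scoring list marked provisional. If the combined run loses, look for lopsided Leuconostoc counts and added references that amplify in just one region. Narrower has not been shown to mean more accurate, so check the list against the other amplicon and, if possible, a colony's full-length Sanger sequence.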